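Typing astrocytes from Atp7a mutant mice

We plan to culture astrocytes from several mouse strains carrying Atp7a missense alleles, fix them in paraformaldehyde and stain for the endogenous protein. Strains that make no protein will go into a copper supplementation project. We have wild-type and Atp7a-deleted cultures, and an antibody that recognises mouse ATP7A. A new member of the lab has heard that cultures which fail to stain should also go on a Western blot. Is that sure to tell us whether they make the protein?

Yes, down to the blot's detection limit, provided your controls show a specific band. In human patient fibroblasts, some ATP7A missense variants fail to stain despite normal-looking bands. Whether mouse astrocytes behave this way is not established, so check before assigning strains.

1. Lyse every unstained culture alongside wild-type and deleted astrocytes. The controls show which band is ATP7A and how strong it should be.
2. Load equal amounts, starting at 25 µg per lane, and probe for ATP7A and GAPDH. GAPDH keeps an underloaded lane from passing as protein loss.
3. Confirm that the band is clear in wild-type cells and missing from deleted cells. This makes an empty mutant lane meaningful.
4. Record a normal band as "protein present, location unresolved", since it excludes protein loss but gives no location.
5. For weak or absent bands, quantify mRNA and sequence RT-PCR products across the mutated exon, comparing with wild type. Normal transcript amounts can conceal exon skipping.

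Assign a strain to the project only when its cultures lack the band.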